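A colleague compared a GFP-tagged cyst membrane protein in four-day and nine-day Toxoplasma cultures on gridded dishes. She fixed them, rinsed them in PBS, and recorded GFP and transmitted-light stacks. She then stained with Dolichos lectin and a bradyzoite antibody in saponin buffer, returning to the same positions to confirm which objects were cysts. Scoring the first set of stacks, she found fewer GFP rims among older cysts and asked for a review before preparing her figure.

Staining with saponin throughout is routine, and its weakness is that it can extract membrane proteins preferentially from mature cysts, making them appear to abandon the periphery. That requires the detergent to reach the sample before the signal is recorded. She captured GFP first, so the later saponin cannot have removed any rims from those images. Her comparison stands, and repeating it with a short detergent pulse would add nothing.

She should finish in the ordinary way. For each age, she should divide the number of confirmed cysts with a GFP rim by all confirmed cysts imaged, using coded files and one scoring rule. Each independent culture should appear as its own point. To illustrate the pattern, she can outline cysts at their widest plane in the original stacks, measure concentric one-pixel layers, subtract background, and scale each profile to its maximum.

The figure can state that peripheral localization of the tagged protein is less frequent in older cysts. Its legend should give the order of imaging and staining.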